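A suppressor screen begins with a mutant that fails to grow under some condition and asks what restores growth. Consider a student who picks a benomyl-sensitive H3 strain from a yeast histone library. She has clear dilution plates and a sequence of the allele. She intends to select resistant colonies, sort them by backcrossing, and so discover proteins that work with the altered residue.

Establish the starting phenotype before selecting anything. If the sensitivity comes from another change in the stock, she could spend months finding suppressors of that change. If the stock has become diploid, it will still mate, but its backcrosses will yield many dead spores.

She should integrate the allele into a new haploid, make a matching wild type, and confirm ploidy by flow cytometry against known standards. Even striking sensitivity can be lost at this stage. The screen should proceed, using a rebuilt strain, only when several independent isolates are sensitive and the trait segregates with the allele.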